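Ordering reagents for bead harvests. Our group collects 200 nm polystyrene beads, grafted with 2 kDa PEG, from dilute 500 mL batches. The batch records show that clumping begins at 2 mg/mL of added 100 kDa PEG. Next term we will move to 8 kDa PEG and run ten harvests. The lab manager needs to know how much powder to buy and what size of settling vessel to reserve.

1. Estimate the new onset before ordering. Multiply the 100 kDa value by 40–50, giving 80–100 mg/mL. Hard-sphere or overlap scaling suggests only 3–14 mg/mL, which would probably leave these grafted beads dispersed and the order far too small.
2. Apply no further molecular-weight conversion, because the factor already compares mass concentrations.
3. Prepare a little 300 mg/mL stock. A 200 mg/mL stock mixed 1:1 barely reaches onset.
4. Pilot 0, 40, 60, 80, 100, 125 and 150 mg/mL near 20 °C at harvest bead concentration. The factor has limited support from one particle type, and bead concentration also shifts onset. Extend upward if necessary.
5. Look for rapid settling, then confirm that dilution below onset redisperses the sediment, as depletion flocs should.
6. Calculate stock volume as batch volume × dose ÷ (stock concentration − dose). If the pilot supports 120 mg/mL, each batch takes 333 mL of stock, containing 100 g of PEG.
7. On that basis, buy 1 kg plus pilot material and reserve a vessel that comfortably holds 833 mL.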